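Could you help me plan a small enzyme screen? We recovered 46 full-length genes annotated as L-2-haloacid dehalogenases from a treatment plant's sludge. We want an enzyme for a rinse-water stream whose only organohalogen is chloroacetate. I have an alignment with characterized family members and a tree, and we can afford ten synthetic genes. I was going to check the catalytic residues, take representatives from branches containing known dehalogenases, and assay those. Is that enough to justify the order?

Yes, your plan fits the job. Active-site matches and tree position become poor guides when you need to know which members of this family can break a carbon-fluorine bond. That ability depends partly on distant residues, including the C-terminus, and is better ranked by a classifier trained on complete sequences of assayed enzymes. Your stream contains only chloroacetate. Dechlorination is the ordinary activity of this family, and an enzyme that never releases fluoride will serve you perfectly well.

1. Inspect the alignment for the aspartate nucleophile and the other conserved catalytic and substrate-binding residues. Set aside genes with substitutions there or large deletions.
2. Check that each remaining sequence groups with characterized dehalogenases. The wider superfamily contains many phosphatases, and automatic annotations can confuse them.
3. Choose ten across those branches, favoring relatives of enzymes known to accept chloroacetate. Avoid spending two slots on nearly identical proteins.
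4. Express them alongside a known chloroacetate dehalogenase, and check the soluble fractions on a gel so that poor expression is not mistaken for poor catalysis.
5. Purify the soluble proteins and exchange them into a chloride-free buffer. Carried-over salt would obscure the product you want to measure.
6. Incubate equal amounts of enzyme with chloroacetate and take several early time points. Measure chloride by ion chromatography, subtract a no-enzyme blank, and confirm that chloroacetate falls as chloride rises. Expect one chloride per molecule consumed.
7. Rank the enzymes by replicated initial rates, then test the best few in actual rinse water at its working pH and temperature. Follow substrate loss if that water is already rich in chloride.

Take forward the enzyme that stays active and reaches your discharge target under those conditions. You can place the order as soon as the sequence checks are done.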